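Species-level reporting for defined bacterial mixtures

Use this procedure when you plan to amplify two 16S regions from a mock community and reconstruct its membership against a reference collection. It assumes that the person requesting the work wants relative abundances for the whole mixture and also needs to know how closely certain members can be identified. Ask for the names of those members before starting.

1. Run three reconstructions: the first region, the second region and both jointly. In a two-region mock, joint analysis reduces average ambiguity but resolves roughly 40% of species less well than their better region does. Running only the joint analysis hides those losses.

2. Keep reads, references and filter settings identical, so that differences reflect the regions used.

3. In every run, merge groups by species, remove species totaling under 0.1%, and renormalize. Merging comes first because one species can be spread over several small groups.

4. Calculate exp(−Σ p ln p) for each requested species, where p is each candidate sequence's share of that species across all its groups. This captures both the number and the evenness of candidates.

5. Retain the joint list when its value equals or undercuts the better region's. Otherwise, retain both lists until independent evidence, such as Sanger sequencing, resolves the identity, because low ambiguity does not prove correctness.

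6. Issue the joint profile for the mixture, with all three ambiguities beside every requested species.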